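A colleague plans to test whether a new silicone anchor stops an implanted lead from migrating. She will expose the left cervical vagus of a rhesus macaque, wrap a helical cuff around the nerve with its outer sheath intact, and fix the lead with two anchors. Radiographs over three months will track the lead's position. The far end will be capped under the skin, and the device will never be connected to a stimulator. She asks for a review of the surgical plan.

The plan is sound, and the sheath can stay closed.

Cuffing this nerve as found does cause concern in stimulation work. In the left neck of rhesus macaques, the sympathetic trunk usually runs beside the vagus, and in a minority of animals the two merge. A cuff can then enclose both and deliver current to both. On thin evidence, including presumed sympathetic tissue appears able to raise heart rate during stimulation. For such implants, the surgeon traces the trunk and separates it first, opening the shared sheath only where the nerves are merged. Slowed breathing under propofol then shows that the vagus is engaged.

Her lead, however, will be capped and never stimulated. No enclosed nerve will receive current, and her result depends on how well the anchors grip the lead and the surrounding tissue. Opening a shared sheath would risk injuring fiber bundles without improving that measurement.

She can follow her routine:

1. Expose enough of the left vagus to seat the cuff, handling the nerve gently and preserving the epineurium.
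2. Wrap the coils around the nerve. If the trunk happens to share its sheath, leave the two together.
3. Form the usual strain relief loop, so that neck movement does not pull on the nerve, and secure both anchors.
4. Cap the lead, record where the anchors sit, and close under normal anesthetic monitoring. There is no stimulation threshold to find, so test trains are unnecessary.
5. Take a baseline radiograph, then repeat it on schedule with the head and neck in the same posture. Measure displacement against the same bony landmarks each time.

Her effort is best spent on secure anchoring and repeatable imaging, since those determine whether she can detect migration. I approve the operation as written.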